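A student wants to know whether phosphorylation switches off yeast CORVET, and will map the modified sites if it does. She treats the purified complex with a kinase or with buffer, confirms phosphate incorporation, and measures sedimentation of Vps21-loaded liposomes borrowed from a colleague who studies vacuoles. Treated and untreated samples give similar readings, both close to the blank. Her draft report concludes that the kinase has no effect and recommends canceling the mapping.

Question 1. Do her readings justify canceling?

They do not, because inhibition is detectable only when untreated CORVET tethers well. Liposomes made for vacuole work generally hold 1–2 mol% PI3P, far short of the roughly 10 mol% this complex needs.

Question 2. Would 10 mol% PI3P in dilinoleoyl PC/PE repair the experiment?

No, other components of the vacuolar mixture also contribute, although which ones remains unknown. She should exchange only PC for the added PI3P. Her molar percentages become 10 for long-chain PI3P, 18 for soy PI, 8 for ergosterol, 1 each for diacylglycerol and fluorescent PE, and 37.6, 18, 4.4 and 2 for dilinoleoyl PC, PE, PS and PA, respectively.

Question 3. How should she then decide?

She should calculate 1 − (fluorescence left in the supernatant / starting fluorescence) and confirm that untreated complex clearly outperforms the blank and a sample without Vps21. A reproducible drop after kinase treatment would then justify mapping. Because the lipid requirement is only loosely established, she should also check several PI3P levels with her untreated preparation.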